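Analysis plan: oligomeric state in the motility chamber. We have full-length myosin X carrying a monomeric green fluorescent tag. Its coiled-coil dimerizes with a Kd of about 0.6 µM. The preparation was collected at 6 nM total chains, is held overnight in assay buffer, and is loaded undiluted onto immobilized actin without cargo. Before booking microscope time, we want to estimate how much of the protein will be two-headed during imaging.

An equilibrium estimate can be far too low when a motor is stored well above its Kd and diluted just before loading, because dimers formed in the stock may survive into the recording. This preparation sits overnight at 6 nM and enters the chamber at 6 nM. It has no excess dimers to carry over, so we will use the ordinary equilibrium calculation.

1. We will express both inputs in the same units, counting individual chains. The total concentration C is 6 nM and Kd is 600 nM.

2. We will calculate free monomer from M = (Kd/4)(√(1 + 8C/Kd) − 1), which gives about 5.88 nM.

3. We will calculate the fraction of chains in dimers from f = 1 − M/C, which gives about 2%. The concentration of dimers is (C − M)/2, or roughly 0.06 nM.

4. We will repeat the calculation with Kd halved and doubled, since buffer and temperature can shift the affinity. The fraction then ranges from about 1% to 4%, leaving the protein overwhelmingly monomeric throughout.

5. We will report this as a calculated dimer fraction, assuming that the coiled-coil's affinity applies to the whole protein. Autoinhibition may make the active fraction smaller still.

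6. We will record a short pilot in 1 mM ATP at 5–10 frames per second and count directed runs per micrometer of actin per minute. We will use unbleached fields and score stationary spots separately. The calculation leads us to expect sparse runs, although it cannot establish that there will be none.

The working estimate is therefore that about one chain in fifty belongs to a dimer. Loading faster would not raise that share, and we can prepare the chambers on our normal schedule.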